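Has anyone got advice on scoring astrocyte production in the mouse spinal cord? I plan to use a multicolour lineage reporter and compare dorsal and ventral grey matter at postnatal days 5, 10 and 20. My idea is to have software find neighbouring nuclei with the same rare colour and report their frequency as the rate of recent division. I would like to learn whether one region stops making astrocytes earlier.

First, compare your software's pairs against EdU in a pilot. Dose repeatedly over the whole 48 hours before fixation, as a lone injection leaves divisions unlabelled, and verify incorporation in intestine from the same mice. Score both paired and single astrocytes in each region at each age. Use a stated cutoff for pairs, such as one mean nuclear diameter.

The reason comes from cortex. There, among protoplasmic astrocytes labelled at embryonic day 15, close sister pairs contain about a fifth of cells from day 4 through day 21, although proliferation subsides. Pair counts consequently overstate late division and miss a real difference between layers. The same has not been established for spinal cord, but it could erase the regional difference you are after.

Pairs earn a role as a rough proxy only where most are EdU-positive, their labelling clearly exceeds that of singles, and their abundance rises and falls with overall labelling. Wherever those conditions fail, compare regions by EdU or Ki67 and keep the software's output as a separate measure of spacing.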